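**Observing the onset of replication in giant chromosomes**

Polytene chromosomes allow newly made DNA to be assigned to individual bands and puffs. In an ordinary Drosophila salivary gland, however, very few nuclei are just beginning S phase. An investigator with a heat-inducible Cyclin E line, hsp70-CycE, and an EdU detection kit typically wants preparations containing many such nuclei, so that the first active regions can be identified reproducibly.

Success depends chiefly on pulse temperature. Thirty minutes at 35 °C brings nuclei into S phase over approximately 20 minutes. The traditional 37 °C produces slower, dispersed entry, and by the time all nuclei incorporate label they occupy different stages. Variable recovery from heat-induced transcriptional arrest is the probable explanation, although neither this mechanism nor the precise optimum is established.

Larvae are treated shortly before pupation, when endogenous S phases have largely ceased. They recover at room temperature for 70 minutes to reveal the first entrants, or 90 minutes for essentially complete labeling. Dissected glands receive 4 µM EdU in PBS for 7–10 minutes and are fixed immediately.

Each stock requires a preliminary series at ten-minute spacing from 60 to 100 minutes, with stage-matched unheated controls. The working time is the earliest at which nearly all nuclei display early patterns, with labeled open chromatin and unlabeled compact bands. Beyond about three hours, induced replication seems to stall and is easily confused with natural replication. Late S phase is therefore studied in untreated animals.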